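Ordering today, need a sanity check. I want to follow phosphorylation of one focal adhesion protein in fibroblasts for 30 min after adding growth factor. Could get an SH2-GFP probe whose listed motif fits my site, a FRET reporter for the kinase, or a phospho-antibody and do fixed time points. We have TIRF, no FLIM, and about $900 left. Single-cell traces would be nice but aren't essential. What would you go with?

I'd order the phospho-antibody and do fixed time points. It's the only option that reports your particular site on your protein. An SH2 probe will bind other phosphotyrosines in adhesions regardless of its listed motif, and a FRET reporter tells you about kinase activity, which may not track your site.

Before paying, check for immunofluorescence validation in your species, ideally with a knockout or site mutant. Expect roughly $350 to $500, which should leave enough for a total-protein antibody from a different host. If it's only validated for westerns, use blots as your main readout.

Plate on fibronectin-coated glass, starve in 0 to 0.5% serum for four hours to overnight, and take 0, 2, 5, 10, 20 and 30 minutes, with vehicle controls at the start and end. Add the growth factor as a small, warm concentrate, since a medium change can itself disturb signaling. Fix in 4% formaldehyde for 10 to 15 minutes, permeabilize with 0.1% Triton, and block in BSA in TBS, with orthovanadate in the buffers.

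Image by TIRF at fixed settings, segment adhesions on the total-protein channel, and measure the background-subtracted phospho to total ratio. That matters because growth factors also change adhesion size. About 20 to 30 cells per time point in three independent experiments is a reasonable start.

Run one western time course first to find the peak and check for a band of the right size. Phospho-antibodies can cross-react with similar sites in adhesions, so also confirm that staining disappears with knockdown or a nonphosphorylatable replacement, if you have either. If staining is poor, immunoprecipitate the protein and blot it.

I'd only choose the FRET reporter if your question shifts to kinase dynamics in single cells. Ratiometric imaging works without FLIM, provided you have the right filters.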